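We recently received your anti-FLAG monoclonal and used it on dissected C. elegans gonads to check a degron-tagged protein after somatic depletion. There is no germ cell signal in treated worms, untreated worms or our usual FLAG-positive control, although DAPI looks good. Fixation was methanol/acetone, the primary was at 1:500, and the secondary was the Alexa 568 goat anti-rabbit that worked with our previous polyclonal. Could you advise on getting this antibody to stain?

The most likely cause is the secondary antibody. Most anti-FLAG monoclonals are raised in mouse, and an anti-rabbit secondary will not detect them, which would explain your blank positive control. Please check the host species on the vial, as rat and rabbit versions also exist.

1. Use a matching secondary, such as highly cross-adsorbed Alexa 568 goat anti-mouse IgG, at 1:500 for one to two hours at room temperature. Keep your fixation and primary dilution unchanged, and include the positive control and an untagged strain.
2. If the host is rabbit, or signal remains weak, try the primary at 1:100, 1:250 and 1:500 overnight at 4°C in PBS with 0.1% Tween 20 and 1% BSA.
3. If that fails, try 2% formaldehyde for 10 minutes followed by 5 minutes in methanol at −20°C, since monoclonals can be sensitive to fixation.

You may be able to rescue your existing slides by floating off the coverslips in PBS, washing and applying the correct secondary, although fresh samples are better for quantification.

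Once staining works, any signal in the sheath and distal tip cells should fall after somatic depletion. If your driver is eft-3p::TIR1, germ cell signal may fall too, as it can also deplete germline protein. This does not happen in every setup, so check against tagged worms without TIR1 stained in parallel. If the positive control stays blank, test the antibody on a western of FLAG-positive lysate and send us the result with the lot number.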